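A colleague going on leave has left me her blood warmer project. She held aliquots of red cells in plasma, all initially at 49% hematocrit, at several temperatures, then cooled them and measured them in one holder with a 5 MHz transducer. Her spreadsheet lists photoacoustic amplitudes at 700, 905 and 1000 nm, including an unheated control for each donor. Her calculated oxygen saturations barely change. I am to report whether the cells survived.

Steady saturation cannot clear the warmer. It comes from a ratio, which hides any loss shared across wavelengths. I need the size of the signal. Although burst cells leave their hemoglobin in the tube, the hemoglobin that near-infrared photoacoustics reports for concentrated blood shrinks about in step with the intact population.

After correcting for fluence and gain, I'll unmix the 700 and 905 nm amplitudes using extinction coefficients: P(λ) = εHb(λ)·a + εHbO2(λ)·b. Then I'll divide each aliquot's total, T = a + b, by its own donor's control total, T0. That quotient estimates survival, and 1 − T/T0 estimates lysis. A quotient of 0.85 would suggest 15% lysis and an intact hematocrit near 42%.

These numbers remain provisional until I correct them against known mixtures of each donor's cells and clarified lysate, since validation is sparse and larger losses tend to be exaggerated. Heat can also alter hemoglobin, so I want an independent assay and spun hematocrits. My report must say that a few percent lysis could hide within replicate scatter.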